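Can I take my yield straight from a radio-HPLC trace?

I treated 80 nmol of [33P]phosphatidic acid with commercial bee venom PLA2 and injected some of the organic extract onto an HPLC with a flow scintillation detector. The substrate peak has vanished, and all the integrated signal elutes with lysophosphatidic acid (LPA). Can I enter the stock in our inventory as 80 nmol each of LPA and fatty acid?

That entry could overstate your LPA and omit a third lipid. Bee venom PLA2 preparations can carry apparent phosphatase activity, which turns LPA into monoacylglycerol. Your detector misses this unlabelled product, and the released 33P stays in the aqueous layer. No typical loss is established, so measure yours. Count both layers, separating aqueous phosphate from LPA chromatographically. Subtract a no-enzyme control's phosphate counts and divide by input counts to get the fraction dephosphorylated. Check for monoacylglycerol against a standard on primuline-stained neutral-lipid TLC. Finally, quantify the collected LPA peak using the substrate's decay-corrected specific activity.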